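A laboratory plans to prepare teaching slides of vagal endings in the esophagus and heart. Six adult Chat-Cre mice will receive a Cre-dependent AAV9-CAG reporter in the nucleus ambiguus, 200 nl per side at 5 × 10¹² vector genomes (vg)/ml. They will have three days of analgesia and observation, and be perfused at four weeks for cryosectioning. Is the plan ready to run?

Compare the period of observation with the period of exposure. The animals are watched for three days, yet carry the treatment for twenty-eight, in tissue needed for survival. An early health check can vouch only for effects that have had time to develop.

The effect missed here is a sudden toxicity, reported two to three weeks after AAV enters the ventrolateral medulla. Neither its cause nor its frequency is known. Multiplying titer by volume in nanoliters and by 10⁻⁶ gives 1 × 10⁹ vg per side, roughly three to seven times what cardiac tracing needs. These mice could pass every scheduled check and still yield no slides.

The plan therefore needs a smaller dose and a longer watch. Bring the vector to 1–2 × 10¹² vg/ml in cold sterile PBS, usually a tenfold dilution of the original stock. Inject 50 nl at each of three sites about 300 µm apart rostrocaudally. This is reported to avoid the toxicity, and the right side alone suffices for cardiac ganglia, although esophageal labeling must be confirmed. Immunostain the sections for the reporter. Before injecting all six mice, carry two through the full four weeks, with humane endpoints written down and weight, breathing and activity assessed daily.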